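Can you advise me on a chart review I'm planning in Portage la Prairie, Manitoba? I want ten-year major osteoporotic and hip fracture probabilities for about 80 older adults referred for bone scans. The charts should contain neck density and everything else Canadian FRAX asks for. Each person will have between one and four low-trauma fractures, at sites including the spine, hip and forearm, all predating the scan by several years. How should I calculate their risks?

Run FRAX with density and prior fracture entered, then adjust by history, because it underestimates risk in Manitoba referrals with clinical vertebral or multiple fractures over two years old. Count clinically diagnosed fractures, ignoring the skull, cervical spine, hands, ankles and feet. Multiply major osteoporotic probability by 1.3 for either history, trying it once and checking calibration where both apply. Multiply hip probability by 1.7 for two or more fractures. Leave scores after a lone hip fracture unchanged, while noting that guidelines often call those patients high risk anyway.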